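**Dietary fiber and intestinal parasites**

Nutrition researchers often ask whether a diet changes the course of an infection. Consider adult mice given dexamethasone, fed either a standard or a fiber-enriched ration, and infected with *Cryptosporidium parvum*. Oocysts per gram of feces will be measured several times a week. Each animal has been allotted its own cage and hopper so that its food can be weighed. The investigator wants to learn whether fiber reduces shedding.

Individual intake records may come at the expense of the infection being studied. Immunosuppressed mice living in fours nearly all shed detectably, whereas roughly four in ten may not when kept alone, and output can be many times lower. If animals on the standard ration barely shed, a protective diet will be hard to recognize.

Keep four mice in every cage, assign diets randomly to whole cages, and record intake by cage. Mark the animals and obtain each one's pellets during about ten minutes in a clean beaker, then return it to its companions.

Allow for clustering by multiplying the sample size for independent mice by 1 + (m − 1)ρ, where m is mice per cage and ρ is the within-cage correlation. With fours and an assumed ρ of 0.2, the multiplier is 1.6. Analyze each animal's log(mean count + 1), including nonshedders, with a random cage effect.

The evidence on housing is limited, and the mechanism is unknown. If individual intake is essential, first check in a pilot that solitary mice on the standard ration shed reliably.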